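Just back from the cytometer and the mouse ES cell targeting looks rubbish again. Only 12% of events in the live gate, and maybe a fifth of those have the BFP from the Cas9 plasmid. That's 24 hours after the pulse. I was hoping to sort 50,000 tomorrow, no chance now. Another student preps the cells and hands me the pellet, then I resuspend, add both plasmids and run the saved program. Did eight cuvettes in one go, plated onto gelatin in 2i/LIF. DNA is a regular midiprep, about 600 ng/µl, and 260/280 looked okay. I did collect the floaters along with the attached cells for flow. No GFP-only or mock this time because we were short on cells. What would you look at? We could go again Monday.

My best bet is that the cells are suffering before or during the pulse, most likely from sitting around while you do eight cuvettes. Without a mock you can't separate that from DNA toxicity, so I'd check these in order:

- Watch the prep and count viability at handover, aiming for over 90%. Ask about confluence, harsh dissociation, waiting time and any drug pretreatment. Do two cuvettes at a time, adding warm medium immediately.
- At 600 ng/µl, 20 µg is 33 µl, which badly dilutes a 100 µl reaction. Keep DNA below 10% of the volume using endotoxin-free preps at 2 µg/µl or more, since 260/280 won't reveal endotoxin.
- Confirm that the saved program matches your cells, buffer and cuvette. If the prep includes overnight nocodazole, test a cuvette without it or at about 15% lower voltage. Arrest can make a normal pulse lethal to fibroblasts, though this varies between labs and may not apply to ES cells.
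- Cells in serum-free 2i/LIF attach poorly to gelatin, so try laminin or 1–2% serum overnight.

On Monday, run unpulsed cells, a mock, GFP alone and your targeting mix. Poor unpulsed survival implicates prep or plating, death in the mock implicates pulse or buffer, and death only with plasmid implicates DNA. If DNA remains the problem, halve it or switch to Cas9 RNP. Lipofection also works well in these cells.

Don't bin the current plates. Floaters and debris drag down that 12%, so feed them and sort what's attached tomorrow with a viability dye. A few thousand BFP-positive cells can give enough clones.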